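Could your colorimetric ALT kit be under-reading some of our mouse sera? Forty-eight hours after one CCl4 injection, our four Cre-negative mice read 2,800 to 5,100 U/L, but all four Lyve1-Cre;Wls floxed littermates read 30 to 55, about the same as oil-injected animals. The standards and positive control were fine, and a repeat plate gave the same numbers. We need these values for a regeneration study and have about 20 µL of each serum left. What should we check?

The low readings are probably real. Lyve1-Cre deletes Wls in liver sinusoidal endothelium, and endothelial Wnts maintain pericentral genes, including Cyp2e1. CYP2E1 activates CCl4, and these knockouts can have normal ALT and no visible injury after one dose. Good controls and a clean split by genotype argue against a kit fault.

Check the livers first. Run H&E on the 48-hour samples, and stain oil-injected livers of both genotypes for CYP2E1 and glutamine synthetase. I would expect centrilobular necrosis only in Cre-negative mice, and much less of both proteins in knockouts. A few CYP2E1-positive layers usually remain and are compatible with no injury, perhaps because they activate too little CCl4. If the CYP2E1 zone is of normal width but necrosis is absent, confirm deletion and check whether the knockouts were dosed separately or from another tube.

If the knockouts do show necrosis, suspect the assay, since very high ALT can exhaust the substrate and read falsely low in kinetic formats. About 5 µL of each serum will cover 1:10 and 1:100 dilutions plus a mix with a diluted high serum. Higher corrected values on dilution indicate substrate depletion, while poor recovery in the mix indicates interference. Freeze the remainder at −80 °C. A 24-hour bleed in your next pilot would check for earlier, transient injury.

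If the injury differs, these groups cannot tell you about regeneration, because the knockouts had little to repair. Two-thirds partial hepatectomy gives both genotypes the same stimulus, or you could use Cdh5-CreERT2, give CCl4 before three daily tamoxifen doses, and confirm similar ALT on day 2. Avoid acetaminophen, which also depends on pericentral P450 activation.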